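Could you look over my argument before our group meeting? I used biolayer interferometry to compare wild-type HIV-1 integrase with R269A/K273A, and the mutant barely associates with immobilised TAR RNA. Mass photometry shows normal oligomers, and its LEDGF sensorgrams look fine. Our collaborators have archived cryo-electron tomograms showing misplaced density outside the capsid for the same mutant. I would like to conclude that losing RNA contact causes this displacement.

R269 and K273 also support binding to the host protein INI1/SMARCB1, and your substitutions weaken both interactions similarly. Oligomerisation and LEDGF controls cannot detect that loss.

Run purified INI1 residues 183–304 alongside TAR at about 100 mM NaCl, using subsaturating integrase. Include W235F, which binds both, and W235E, which binds neither. For each partner, divide the background-corrected mutant response by the corrected wild-type response. Claim RNA selectivity only if INI1 binding stays near wild type. Expect both to fall, in which case the tomograms implicate the shared surface without identifying the responsible partner.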